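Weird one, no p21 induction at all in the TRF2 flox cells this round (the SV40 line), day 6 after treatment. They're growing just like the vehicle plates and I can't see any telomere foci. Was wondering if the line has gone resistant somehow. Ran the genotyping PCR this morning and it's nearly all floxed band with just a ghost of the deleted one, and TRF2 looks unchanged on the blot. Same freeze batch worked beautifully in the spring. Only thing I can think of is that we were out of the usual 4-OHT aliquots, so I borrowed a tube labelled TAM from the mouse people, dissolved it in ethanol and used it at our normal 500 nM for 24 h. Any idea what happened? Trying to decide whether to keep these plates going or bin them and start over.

That tube is almost certainly tamoxifen rather than 4-OHT. Tamoxifen needs converting by the liver, so it works in mice but barely activates CreER in culture at 500 nM. Your mostly floxed PCR and unchanged TRF2 show that deletion failed, which explains the missing phenotype without any resistance.

I'd bin the treated plates, since the trace of earlier deletion would muddy a new time course, and restart from the vehicle plates if they're healthy, or a fresh vial.

1. Ask the mouse people what was in the tube, which should settle it today.
2. Get fresh 4-OHT, preferably the Z isomer. Dissolve it at 1 mM in ethanol and keep aliquots dark at −20 °C.
3. Treat at your usual 500 nM for 24 hours, alongside vehicle.
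4. Check the PCR at 48 to 72 hours before committing to the full experiment, then TRF2 and foci around day 4.

If fresh 4-OHT also fails, suspect silenced CreER. Thaw an earlier vial and reselect if the construct has a marker, or use adenoviral or retroviral Cre.

Once deletion works, expect p21 to rise and growth to stall by about a week, since SV40 large T only restrains p53 and sustained uncapping can still induce its targets. Telomeric 53BP1 foci and chromosome fusions confirm the uncapping itself.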